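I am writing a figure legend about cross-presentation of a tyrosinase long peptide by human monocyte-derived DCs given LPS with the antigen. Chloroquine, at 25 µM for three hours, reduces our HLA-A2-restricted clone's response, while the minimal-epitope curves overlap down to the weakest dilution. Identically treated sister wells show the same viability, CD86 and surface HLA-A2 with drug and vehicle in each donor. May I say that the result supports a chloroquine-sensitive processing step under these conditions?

Yes, write the legend as you propose and analyse the data in the usual way. This reading becomes unsafe when chloroquine lowers surface MHC-I, because a generous dose of minimal epitope can conceal that loss while the response to scarce processed antigen suffers. Your sister wells show that HLA-A2 was preserved at the same dose, duration and activation state. The overlapping dilution curves agree, since the treated cells present ready-made peptide normally even when it is limiting. You need no further experiment for this claim.

For the figure, subtract the no-antigen background from each response and plot drug against vehicle, paired by donor. Put the HLA-A2, viability and dilution data in a neighbouring panel so that readers can see them together.

A suitable sentence would be: "Chloroquine reduced long-peptide cross-presentation without altering surface HLA-A2 or minimal-epitope presentation, supporting a chloroquine-sensitive step in antigen processing." Give the concentration and exposure time, and mention that LPS accompanied the antigen, because the conclusion belongs to the activation state you tested.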